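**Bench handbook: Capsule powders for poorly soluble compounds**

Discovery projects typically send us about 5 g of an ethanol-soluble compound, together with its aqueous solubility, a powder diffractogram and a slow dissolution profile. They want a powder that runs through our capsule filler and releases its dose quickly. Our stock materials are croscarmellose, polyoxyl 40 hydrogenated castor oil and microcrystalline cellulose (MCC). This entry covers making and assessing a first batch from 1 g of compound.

The key choice is when the MCC goes in. Wetting and drying all the solids together is convenient, but release may end up slower or faster than from a dry blend. Start by keeping MCC out of the wet mass, which for ezetimibe can about double early release.

1. Dissolve 1 g of compound and 0.25–0.75 g of surfactant in minimal ethanol, so that both spread evenly over the carrier.
2. Knead with 2.5 g of croscarmellose alone. This puts the drug on a material that swells quickly in water.
3. Dry at 40 °C for a day to remove solvent. Collect the 0.3–0.85 mm fraction, since granule size also affects release.
4. Blend in dry MCC for flow. Aim for a Carr's index, 100 × (tapped density − bulk density) / tapped density, near 20% or below. You may need about 10 g.
5. Make a dry blend, plus a batch identical to yours in composition and sieve fraction but dried with its MCC. The first shows whether solvent loading helps, and the second isolates the order of addition.
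6. Run all three in triplicate and rank them at about ten minutes. High solubility and low crystallinity cannot replace this test, because a slow batch can have both.
7. Set the surfactant level from early dissolution. Do not count on more surfactant to rescue a slow route.
8. If solubility is similar but release lags, look for matrix-like aggregates by electron microscopy and for raised cellulose crystallinity. Estimate the latter as 100 × (I22.5 − I18) / I22.5, using diffraction intensities at those 2θ angles with copper radiation. Neither sign proves a cause.

Always include both comparators. This recipe is supported only for ezetimibe, and experience varies between labs. Surfactant-free media, soluble fillers, less MCC or finer granules may change the ranking.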